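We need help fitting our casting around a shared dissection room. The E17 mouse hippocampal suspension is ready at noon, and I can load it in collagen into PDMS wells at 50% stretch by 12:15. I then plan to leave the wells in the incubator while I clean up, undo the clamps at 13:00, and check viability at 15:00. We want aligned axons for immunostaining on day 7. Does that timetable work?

The cleaning needs to move, because by 13:00 the collagen will have set. Undoing the clamps then buckles the fibrils and can cost you most of the neurons by day 3. Their lack of axons at casting will not save them, and your 15:00 check would probably miss the damage.

The day before, image labelled collagen in the same room and find the earliest release that produces good alignment. Expect about five minutes, when short fibrils start to show.

At 12:15, load the ice-cold mixture and stay beside it at room temperature. At about 12:20, undo the clamps and transfer the wells to 37 °C. Clean up during the next 30 minutes, and add medium at 12:50. You may reduce the stretch to 30–40% with little loss of alignment, but punctual release matters far more. How much delay neurons tolerate has not been determined.

Cast spare gels, including unstretched ones, for live/dead and metabolic comparisons on day 3. If survival is similar, continue to day 7 and look for axons running at right angles to the stretch.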